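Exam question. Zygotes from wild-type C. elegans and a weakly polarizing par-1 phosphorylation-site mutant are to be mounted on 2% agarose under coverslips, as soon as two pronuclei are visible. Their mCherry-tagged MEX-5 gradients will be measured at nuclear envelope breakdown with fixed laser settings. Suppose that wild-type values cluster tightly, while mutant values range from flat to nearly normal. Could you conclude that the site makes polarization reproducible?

Model answer. The two groups share a manipulation that begins before the measured process is complete, and they may differ in their ability to withstand it. A shared treatment cancels only if both respond alike. Where one is already defective, and perhaps lacks a second route to the same outcome, the treatment can add variation to that group alone.

The manipulation here is compression, which even gentle mounts cause. Embryos with newly visible pronuclei can still be establishing polarity, and a weak mutant compressed then can give variable results while wild type stays consistent. The spread might therefore be intrinsic, or might reflect sensitivity to the mount. It doesn't show that polarization is unreliable in the animal, and the mean could be off in either direction.

Repeat the experiment with embryos that polarize in the uterus. Mount immediately after dissection, record when the coverslip meets the pad, and stage at once without fluorescence. For both genotypes, admit only zygotes already at maternal pronuclear migration or beyond, never those that reach it on the slide. Measure at envelope breakdown, and plot each value against stage at mounting. If the youngest accepted mutants are shifted or more scattered, move the cutoff later for both genotypes and confirm with new embryos.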